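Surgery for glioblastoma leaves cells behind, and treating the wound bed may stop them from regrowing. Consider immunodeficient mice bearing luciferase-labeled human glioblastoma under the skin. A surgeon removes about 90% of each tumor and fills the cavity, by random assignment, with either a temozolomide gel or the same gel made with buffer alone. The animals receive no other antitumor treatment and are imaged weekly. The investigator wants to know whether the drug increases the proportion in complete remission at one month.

Compare one-month remission between the two arms, as the investigator intends. Define remission beforehand as no palpable tumor and bioluminescence at background, and have it scored blind. Report both proportions and their difference with a confidence interval, and apply Fisher's exact test.

For 80% power at two-sided 5% significance, allow roughly 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² mice per arm, where p₁ and p₂ are the anticipated remission rates. Assuming 70% and 20% gives 12, to which a few should be added because the exact test is conservative. Image after surgery to confirm that the arms start with similar residual tumor.

This endpoint can fail in the same surgical model when human T cells are injected into the cavity. Unexpanded T cells can clear most small remnants even without a chimeric antigen receptor, so a targeted product has little room to do better, and tumor burden during days 2–8 becomes the more useful measure. Here, however, the control cavity receives only gel and buffer. There are no donor T cells to clear the remnant, and late remission is a fair test of the drug.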